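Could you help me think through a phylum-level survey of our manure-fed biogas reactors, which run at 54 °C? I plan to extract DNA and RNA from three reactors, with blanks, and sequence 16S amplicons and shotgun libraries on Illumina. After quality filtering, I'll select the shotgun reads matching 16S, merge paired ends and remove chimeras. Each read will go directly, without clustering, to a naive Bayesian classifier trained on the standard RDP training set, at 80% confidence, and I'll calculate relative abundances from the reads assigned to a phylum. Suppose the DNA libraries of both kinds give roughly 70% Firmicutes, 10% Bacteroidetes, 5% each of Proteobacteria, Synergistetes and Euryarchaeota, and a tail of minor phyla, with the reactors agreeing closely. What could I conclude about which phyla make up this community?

Let's follow the material through and ask what each step does besides its job. Extraction reagents add some DNA of their own, but digestate is so rich in biomass that this should be negligible, and we have blanks. Lysis also selects for cells that break easily, which could shift percentages in both library types, although thorough bead beating should rarely erase a phylum. Primers select too, but agreement with the shotgun DNA argues against a large effect.

Now we reach the steps that look like bookkeeping. The classifier can only return names it was trained on, and the standard RDP set is built mainly around cultured, named organisms. Candidate phyla are absent or thinly represented, depending on the release. Their reads either fall below 80% confidence or get assigned to a known phylum. We then divide by assigned reads only, so the unassigned ones vanish and everything else expands to fill 100%.

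Would that matter here? Thermophilic manure digesters are rich in poorly cultured lineages, and groups such as Atribacteria (OP9) and Cloacimonetes (WWE1) can reach several percent or more. That is enough to rival our 5% phyla. Short shotgun fragments add further unassigned reads. If, for illustration, a quarter of all reads were dropped, our 70% Firmicutes would represent only about 53% of the total. Both library types and all three reactors pass through the same classifier, so they would agree while sharing the omission.

We can conclude that the named phyla are present and that Firmicutes very probably dominate, but we cannot treat this as the full list of major phyla or as whole-community percentages. Some substantial lineages are probably missing or mislabelled. We should report the unassigned fraction, reclassify the same reads against current SILVA or MiDAS, and place abundant unresolved sequences in a reference tree. None of that requires new sequencing.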